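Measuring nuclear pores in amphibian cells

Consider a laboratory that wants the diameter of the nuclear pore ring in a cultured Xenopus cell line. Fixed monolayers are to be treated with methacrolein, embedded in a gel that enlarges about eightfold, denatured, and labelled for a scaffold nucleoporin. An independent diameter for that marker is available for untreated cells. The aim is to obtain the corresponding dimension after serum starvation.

The first decision is the duration of anchoring. Apply 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes as a step of its own. End it promptly with two or three PBS washes of five minutes each, and proceed to gelation.

A longer incubation may seem to promise better retention, but it can prevent compact assemblies from enlarging with the polymer. Centrioles anchored for hours reach only about fivefold in an eightfold gel, and scaling by the gel then understates their size by roughly two fifths. Very brief exposure also reduces diameter.

The window derives from limited work on centrioles. It can serve for nuclear pores, but it is only a starting point for a new target or species. Calibrate on untreated cells using this relation:

Local expansion = mean expanded diameter ÷ independent native diameter.

If this departs from the measured gel factor, test anchoring at 3, 7, 10, and 20 minutes before changing denaturation. Adopt the condition that brings the factors together, and time the starved samples identically.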